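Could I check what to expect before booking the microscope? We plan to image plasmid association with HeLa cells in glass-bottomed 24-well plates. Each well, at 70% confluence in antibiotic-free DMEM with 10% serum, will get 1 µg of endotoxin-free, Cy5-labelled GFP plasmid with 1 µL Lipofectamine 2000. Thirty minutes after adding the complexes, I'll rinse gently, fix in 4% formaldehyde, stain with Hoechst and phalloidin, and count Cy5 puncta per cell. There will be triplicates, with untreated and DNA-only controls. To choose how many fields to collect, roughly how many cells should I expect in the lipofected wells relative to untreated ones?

For the lipofected wells to contain fewer cells, something would have to remove them within thirty minutes or during the rinse. HeLa cells take about a day to double, so even complete growth arrest would change the count by only one or two percent.

Lipofectamine 2000 does have a reputation for toxicity, because cationic lipids disturb membranes. However, 1 µL is a modest amount for this well size, and your cells are fairly dense, in serum and free of antibiotics. One microlitre per microgram is also a lean ratio of lipid to DNA. That could affect how many puncta you see, but it leaves little excess lipid to cause immediate damage.

The plasmid is a bacterial product carrying a dye and an expression cassette, so each deserves a thought. Endotoxin has been removed, and any death triggered by sensing foreign DNA requires uptake, escape from endosomes and signalling, which together take hours. GFP will not have accumulated appreciably. Cy5 can cause damage under strong illumination, but your cells will already be fixed when they reach the microscope.

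That leaves physical loss, since cells grip bare glass less firmly than culture plastic. Spread HeLa cells nevertheless tolerate a gentle rinse well. A few rounded mitotic cells may come away, but they will do so in the untreated and DNA-only wells too, leaving the comparison unchanged.

Expect essentially the same number of cells as in untreated wells, around 95 to 100 percent, with ordinary seeding variation probably exceeding any treatment effect. I am very confident of that for such a short exposure. As a rough guide, 70% confluence means something like 500 to 800 cells per square millimetre, or 20 to 30 in a field 200 µm on each side, so ten such fields would give 200 to 300 cells per well. Scale that to your camera's field of view and book enough time to collect the same number of fields in every condition.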